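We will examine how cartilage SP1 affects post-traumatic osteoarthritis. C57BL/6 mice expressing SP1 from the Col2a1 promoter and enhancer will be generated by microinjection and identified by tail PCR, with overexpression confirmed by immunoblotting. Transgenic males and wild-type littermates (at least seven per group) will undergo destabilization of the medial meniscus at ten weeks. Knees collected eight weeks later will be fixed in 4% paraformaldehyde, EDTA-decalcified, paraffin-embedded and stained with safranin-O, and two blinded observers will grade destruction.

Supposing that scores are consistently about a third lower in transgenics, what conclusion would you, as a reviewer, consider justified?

The design suits the question. Destabilization of the medial meniscus in ten-week-old males normally produces measurable cartilage damage by eight weeks, leaving room to detect protection. Littermates control for background and rearing, immunoblotting confirms overexpression, and blinded grading limits observer bias. Seven animals per group is modest, but a consistent reduction of a third is meaningful if the analysis, with each mouse as the unit, supports it.

The point I would weigh most is that Col2a1 drives expression from development onward. Protection could therefore come from cartilage that formed differently, from an altered response to injury, or from both. This affects the mechanism and any claim about treating established disease, but either route would still be an effect of SP1 overexpression. A chance protective effect of the insertion site is possible but much less likely, and agreement between founder lines would exclude it.

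I would accept the conclusion that cartilage-directed SP1 overexpression partially protects male mice against post-traumatic cartilage destruction, lowering histological scores by about a third at eight weeks.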